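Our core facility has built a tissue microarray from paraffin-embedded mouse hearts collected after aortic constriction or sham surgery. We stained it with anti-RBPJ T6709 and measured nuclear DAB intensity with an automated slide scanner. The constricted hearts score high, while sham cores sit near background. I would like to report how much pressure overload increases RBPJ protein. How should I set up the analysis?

Normally you would average nuclear intensity per animal and compare groups, but here that risks presenting activation as increased expression. T6709 signal rises with Notch activity. Sham myocardium already contains RBPJ that this clone barely reveals, and no scanner setting corrects for that.

Cut the next section from the array and stain for total RBPJ with Cell Signaling's rabbit D10A4. Retrieve with heat at pH 9, block in 5% BSA and leave the primary on overnight at 4°C. Try 1:300 first, moving toward 1:2,000 with amplified detection. Follow with peroxidase secondary for one hour at room temperature, and avoid saturating the DAB.

Confirm that sham nuclei are clearly stained, then compare animal means using identical scanner settings. Base statements about abundance on this slide, treating DAB as semiquantitative. Expect little change after overload. Describe the T6709 increase separately as consistent with Notch activation.

Other groups have had varying results, so inspect matched cores across the two slides to see whether this pattern holds in your material.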